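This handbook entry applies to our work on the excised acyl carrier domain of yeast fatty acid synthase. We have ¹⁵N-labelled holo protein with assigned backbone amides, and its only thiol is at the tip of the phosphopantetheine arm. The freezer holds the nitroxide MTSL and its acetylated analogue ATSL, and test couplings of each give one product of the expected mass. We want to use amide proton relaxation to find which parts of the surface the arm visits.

A paramagnetic relaxation enhancement is a difference between two measurements, so it reports distance only if the protein samples the same conformations in both. Make the diamagnetic reference by reducing the MTSL sample itself, which adds just one hydrogen atom.

ATSL's slightly different head group can restrict the arm and create two long-lived states of identical mass, doubling the most informative peaks. Using one component as the reference can roughly double intensity ratios and make distances too long. The evidence for this is limited to one protein, but step 7 tests yours.

1. Record a holo ¹H-¹⁵N HSQC, which shows the protein without cargo.
2. Incubate reductant-free protein with tenfold excess MTSL for 16 hours at 20 °C. Remove free label by size exclusion, since it adds background relaxation, and confirm the mass.
3. Collect all paramagnetic data now, because reduction quenches the radical. For amide proton R₂, start with delays near 0, 8, 16 and 24 ms and adjust to the decay.
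4. Add fivefold excess ascorbic acid from a 200 mM stock to the same sample, and leave it for two hours at 25 °C. Never substitute DTT or TCEP, which detach the label.
5. Recheck the pH, since acid can move peaks. Repeat the measurements once bleached peaks have returned and stopped growing, because leftover radical lowers the apparent enhancement.
6. Calculate Γ₂ = R₂(paramagnetic) − R₂(reduced). Bleaching shows only transient approach within roughly 10 Å. Even a free arm can strongly broaden amides within about 12 Å of its serine.
7. Overlay the reduced and holo spectra, count peaks, and calculate Δδ = √(0.5ΔδH² + 0.1ΔδN²). Look for single peaks with small shifts, and reject a doubled reference.
8. If you suspect docking, compare ¹⁵N relaxation of the arm's two amides with holo, because backbone shifts report arm mobility poorly.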